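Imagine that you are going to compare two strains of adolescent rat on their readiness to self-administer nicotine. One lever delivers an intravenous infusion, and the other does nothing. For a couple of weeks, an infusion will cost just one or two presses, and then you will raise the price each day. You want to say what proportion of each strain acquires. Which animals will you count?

You might count only those preferring the active lever before prices rise. But some adolescent rats take considerable nicotine without that preference and discriminate later. Count them, and the gap between spontaneously hypertensive and Wistar rats narrows.

So choose your intake cutoff and scoring window in advance, and carry heavy takers who fail only discrimination through escalation. Those reaching two active presses per inactive press are late acquirers.

Is that total truer? Not necessarily, since you gave only the failures another chance. Show your audience both counts, and show them what every animal consumed.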